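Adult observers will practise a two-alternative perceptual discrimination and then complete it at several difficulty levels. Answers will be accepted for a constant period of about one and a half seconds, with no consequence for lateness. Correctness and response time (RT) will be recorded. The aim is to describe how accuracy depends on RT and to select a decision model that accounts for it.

The window will be modelled as something observers adapt to. They may settle for ever weaker evidence as it runs out, which mere truncation ignores. We predict scarcely any omissions and gradual convergence of all difficulty levels near chance.

1. Omissions will be tallied by observer and difficulty.
2. Trialwise correctness will be fitted as logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), with b1 nonnegative and a taken from the grid value giving least squared error.
3. Each curve will be evaluated at the deadline and summarized with a group confidence interval.
4. A fixed-bound model will be compared with one adding a shared rising signal, of free offset and shape, to both accumulators. Both will include drift variability, which also lowers late accuracy.
5. Alongside BIC, each must reproduce omissions and late accuracy together, since sparse late trials hardly affect likelihood.

Not every laboratory finds this pattern. Before accepting it, we will inspect the RT tail for smoothness and test whether fixed-bound simulations yield spurious chance endpoints under step 2.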